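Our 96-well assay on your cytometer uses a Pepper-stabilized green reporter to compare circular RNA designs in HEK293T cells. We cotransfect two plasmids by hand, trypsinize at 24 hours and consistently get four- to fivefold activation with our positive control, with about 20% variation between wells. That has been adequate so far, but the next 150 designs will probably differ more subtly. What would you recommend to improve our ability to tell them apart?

I'd first add a transfection marker to the RNA plasmid, since uneven delivery is probably your largest source of noise.

1. Express mCherry or BFP from a separate cassette in the backbone before cloning the 150 designs. Gate on live singlets within a fixed, moderate marker window and compare median green, aiming for 5,000 gated cells. Spiking in a marker plasmid is a quicker, less exact alternative.
2. Use master mixes, a multichannel pipette and DNA prepared in one batch at equal concentration. Fill edge wells with PBS and keep trypsin timing consistent.
3. Check that no-Pepper wells are nearly as dark as untransfected cells. If they glow, the reporter may be outpacing degradation and narrowing your range, which can happen even with EFS. In that case, try UbC and the weaker miniCMV with and without Pepper, since the best promoter may vary with the reporter.
4. Titrate the positive control, say from 5 to 100 ng per well with filler DNA, and screen near half-maximal activation, since saturation hides differences among good designs. Try less reporter and a 48-hour harvest too.
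5. Run triplicates on three days with shuffled positions, normalizing to positive and no-Pepper controls on every plate. At 20% variation, a single triplicate reliably resolves only about 1.7-fold differences, whereas halving the variation gets you to about 1.3-fold.

Pilot this with your control at full and 75% dose to see what you can resolve. If it's still too noisy, make a stable, single-copy reporter line, which takes several weeks but removes reporter dose variation. Retest the best 10 to 20 designs from fresh preps before believing their ranking.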